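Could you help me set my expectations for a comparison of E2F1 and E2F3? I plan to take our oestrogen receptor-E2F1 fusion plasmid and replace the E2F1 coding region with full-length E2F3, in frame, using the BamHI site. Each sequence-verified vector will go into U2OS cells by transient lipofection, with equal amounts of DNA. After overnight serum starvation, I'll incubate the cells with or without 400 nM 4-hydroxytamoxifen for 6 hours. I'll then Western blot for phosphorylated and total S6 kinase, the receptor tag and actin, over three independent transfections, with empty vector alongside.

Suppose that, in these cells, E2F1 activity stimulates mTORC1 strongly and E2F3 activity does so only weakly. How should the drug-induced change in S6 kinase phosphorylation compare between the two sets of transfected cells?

I first ask what this switch relies on. Receptor fusions are usually used in stable lines, where nearly every cell makes a moderate amount of protein that stays inactive until the drug arrives. Transient transfection gives me a mixture of untransfected, moderately expressing and heavily expressing cells, and the blot averages endogenous S6 kinase over all of them. That would hide the response if only a small minority took up DNA, but U2OS cells lipofect well. If roughly half respond, a fourfold rise in those cells becomes about 2.5-fold in the lysate. Both constructs are diluted similarly, so their order survives.

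The switch also relies on the fusion staying quiet without drug. Heavily expressing cells may leak, raising the baseline and shrinking the induction. To erase the difference, E2F1 would have to be nearly fully active already in most transfected cells, which seems unlikely across such a broad range of expression. Comparing the untreated lanes with empty vector will reveal any substantial leak.

Then I wonder whether the new E2F3 fusion could simply be inactive. It is full length, in frame and sequence-verified, and it replaces a close relative with the same domain organisation, so I have little reason to expect that. The tag blot will show whether it is intact and comparably expressed. Induction of a target such as cyclin E would be useful confirmation if its S6 kinase response is completely flat.

I therefore expect 4-hydroxytamoxifen to give a clear rise in phosphorylated over total S6 kinase with E2F1, a small or barely detectable rise with E2F3, and essentially none with empty vector. I would compare each construct's treated-to-untreated ratio, expecting smaller changes than in a stable line but with E2F1 clearly ahead.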